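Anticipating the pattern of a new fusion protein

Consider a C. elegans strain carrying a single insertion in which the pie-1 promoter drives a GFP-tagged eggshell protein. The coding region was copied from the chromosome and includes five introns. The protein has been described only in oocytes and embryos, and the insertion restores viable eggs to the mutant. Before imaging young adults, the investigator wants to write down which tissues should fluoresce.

Most people would start with the promoter's germline pattern and narrow it to oocytes using known translational control. This can predict too few tissues, because it ignores enhancers within the gene. A single-copy germline construct can be expressed in the intestine even when its protein is considered oocyte-specific. Intronic sites for GATA factors, which drive intestinal transcription, are a possible cause. That mechanism is untested, and the frequency and strength of such expression are not established.

1. List every native segment retained, including all five introns and any untranslated regions.

2. Scan both intron strands for sites of tissue-defining factors, especially GATA factors. Expect about 2Lp chance matches, where L is total intron length and p is the match probability per position, given the base composition. With L = 1,000 and p = 0.002, that is four, so hits only suggest where to look.

3. Predict the intended tissue plus candidates. If GATA sites are present, write down oocytes and probably intestine.

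4. Image whole animals, including an exposure long enough for dim tissues. This is the decisive step. Gut granules autofluoresce, so image age-matched untagged animals identically and subtract their mean intestinal intensity. Judge the remainder against the variation among those controls. An excess specific to the GFP channel that recurs in independent insertions is probably real.

5. If the source matters, look for intestinal transgene RNA to distinguish local expression from imported protein. Then compare mutated sites or synthetic introns at the same locus. Should signal persist, examine the promoter, untranslated regions and insertion site.

6. If confinement is essential, consider cDNA with synthetic introns, and verify that version as well.

The viable eggs show that the fusion works, but assigning its site of action requires rescue without the extra expression. Whether the native gene is active in the gut requires examining the endogenous product.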